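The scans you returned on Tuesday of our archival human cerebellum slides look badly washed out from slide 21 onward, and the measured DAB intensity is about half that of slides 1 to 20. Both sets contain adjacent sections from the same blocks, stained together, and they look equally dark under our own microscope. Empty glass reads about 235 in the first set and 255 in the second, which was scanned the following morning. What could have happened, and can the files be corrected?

The second batch was most likely overexposed during our scanning. Glass at 235 is within the camera's range, whereas 255 means it has saturated. Since the slides look equally dark under your microscope, the likely cause is a change in exposure, illumination or white calibration the next morning. A different export setting, such as automatic brightness or gamma, could also do it.

Whether the files can be corrected depends on where the clipping happened. If it was only during export, we can export the originals again with nothing lost. If it happened during acquisition, pale tissue recorded as 255 cannot be recovered. Rescaling could improve the appearance, but would not make the DAB measurements trustworthy, because optical density depends on the true background value, which was also clipped.

We should first compare the settings and raw files from both sessions. Unless the originals are intact, the fix is for us to rescan slide 21 onward with fresh calibration, fixed exposure and glass at about 235. Including two or three slides from the first batch will show whether the measurements agree. If they don't, we should rescan everything in one session.

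Please set aside the affected measurements for now. Your slides will not need restaining.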